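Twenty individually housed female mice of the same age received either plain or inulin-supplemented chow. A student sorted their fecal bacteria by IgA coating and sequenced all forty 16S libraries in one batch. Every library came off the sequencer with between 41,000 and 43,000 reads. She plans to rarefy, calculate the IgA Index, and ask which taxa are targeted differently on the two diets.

**1. When can sequencing depth distort this index despite rarefaction?**

It can do so when a sample's IgA+ and IgA− libraries start with substantially different totals. Then log2(IgA+ reads / IgA− reads), taken before rarefying, should be tested and included as a covariate.

**2. Does that apply to these mice?**

No. Even the most uneven possible pair differs by only about 5%, so adjustment would matter little.

**3. How should she proceed?**

She should follow her plan: rarefy, calculate the index, filter sparse taxa and compare diets, controlling the false discovery rate and bootstrapping hits.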